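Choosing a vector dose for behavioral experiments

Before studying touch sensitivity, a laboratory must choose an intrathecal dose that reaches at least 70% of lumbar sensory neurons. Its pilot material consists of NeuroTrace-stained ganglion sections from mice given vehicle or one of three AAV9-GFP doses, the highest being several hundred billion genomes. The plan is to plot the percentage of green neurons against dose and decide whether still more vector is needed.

Verify the counts and the health of the ganglia before raising the dose. Strongly expressing neurons can lose NeuroTrace staining, which can flatten the curve and invite escalation when neurons are already dying. As arithmetic, missing three tenths of the positives turns a true 75% into about 68%. The real missed fraction is unknown and could be slight.

On coded images, count nucleated NeuroTrace neurons with GFP concealed (N), then find how many exceed a threshold set on vehicle tissue (P). Next, inspect unsaturated GFP images for overlooked, nucleated neurons above that threshold (A). Plot each animal's 100 × (P + A)/(N + A), keeping 100 × P/N on the graph because the correction is unvalidated.

Beneath the curve, plot blinded lesion grades from adjacent hematoxylin and eosin sections, ranging from normal tissue, through excess mononuclear cells, to satellite cell nodules replacing neurons. Prefer a dose that meets the target without lesions. Coverage in injured ganglia describes only the remaining neurons, and the injury could itself alter touch responses. Repeat these checks with the experimental transgene and lot.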